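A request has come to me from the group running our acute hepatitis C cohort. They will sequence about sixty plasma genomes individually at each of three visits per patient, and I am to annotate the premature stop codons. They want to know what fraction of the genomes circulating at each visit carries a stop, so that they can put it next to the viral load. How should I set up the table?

The quantity they want is a fraction of circulating genomes, so my unit is the genome. That settles what to do if the same stop appears several times.

Repeats would matter if I were estimating a mutation rate. That calculation takes each stop as a new event, yet in acute hepatitis C an identical stop can be present in several genomes from one person over time. With tens of genomes and ordinary polymerase errors, it probably began as one mutation, and I would count it once. I would first have separated any editing hotspots, because at places like the APOBEC3 sites of HIV-1 cellular DNA, matching stops arise independently and should be merged only with evidence of descent.

None of that history changes what is in the plasma. A genome carries a stop whether it acquired it afresh or inherited it. Collapsing copies would understate the very thing I have been asked for, so the ordinary procedure applies.

1. I will apply the same quality filters to all sequences, confirming that each represents a single template and covers the region being scored.
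2. I will align and translate them in the polyprotein reading frame, ignoring the natural termination codon.
3. I will mark each genome as having a premature stop or lacking one. A genome with two stops is one positive genome, and several genomes with the same stop are all positive.
4. For each patient and visit, I will divide the number of positive genomes, k, by the number scored, n.
5. I will attach an exact binomial confidence interval, since sixty genomes give only a rough estimate of a small proportion.

A stop that returns at a later visit counts again there, because it is part of that day's population. The table will have one row per patient and visit, giving k, n, k/n and the interval, with every copy included.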